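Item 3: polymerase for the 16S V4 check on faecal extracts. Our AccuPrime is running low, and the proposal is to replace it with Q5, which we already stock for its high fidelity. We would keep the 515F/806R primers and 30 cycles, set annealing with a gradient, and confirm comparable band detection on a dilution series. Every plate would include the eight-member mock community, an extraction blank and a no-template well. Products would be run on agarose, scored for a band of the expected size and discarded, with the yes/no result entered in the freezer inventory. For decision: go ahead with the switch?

Faecal DNA arrives in the tube with whatever bile salts and polysaccharides survived extraction. Polymerases differ in their tolerance of these, so a sample that amplified with AccuPrime could in principle fail with Q5. The proposed dilution series addresses the practical question of whether bands remain comparably detectable, and these extracts normally contain abundant bacterial template.

Next the template must be primed. Could Q5 reject the primers? It handles uracil and inosine poorly, but standard 515F and 806R contain ordinary mixed bases. Its buffer and preferred annealing temperature differ, which is what the gradient is there to accommodate.

During amplification, proofreading can trim mismatched primer ends and alter which taxa are favoured. Some products will become chimeras, and GC-rich templates may be copied with different efficiency. Would any of that reach the recorded result? These effects matter when sequences or relative abundances are compared, but a V4 product from one taxon, another or a chimera runs at nearly the same position. Thirty cycles from a mixed community should still give a band.

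Could something other than sample bacteria produce that band? Reagent DNA or carryover could, and the extraction blank and no-template well watch for those on every plate. Primer dimers run well below the expected product. Host DNA can give off-target products, but that possibility already exists with these primers, and bacterial DNA usually dominates stool. The mock community will reveal a failed reaction mix, so a bad plate should not be entered as a set of negative extracts.

Finally, the product is scored and discarded. Q5's blunt ends have no cloning step to disrupt, and no sequence data will be pooled with earlier AccuPrime runs. Its high fidelity brings little benefit here, but having it in stock does. Only a yes or no survives into the inventory, and the planned comparison tests exactly that.

The decision for Item 3 should be to switch to Q5 as proposed, with no additional validation.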